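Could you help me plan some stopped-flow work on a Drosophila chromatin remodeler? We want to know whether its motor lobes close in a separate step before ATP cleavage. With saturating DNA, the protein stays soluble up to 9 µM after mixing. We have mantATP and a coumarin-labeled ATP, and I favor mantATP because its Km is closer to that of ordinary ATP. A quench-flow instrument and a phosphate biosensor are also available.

Let the affinity of the labeled diphosphates decide, because Km cannot tell you whether the product stays on the motor. Product that leaves loses its fluorescence enhancement. When cleavage and release quickly follow closure, that loss has the same observed rate as closure and can shrink, erase or invert its signal.

1. Obtain both diphosphates and mix each with the remodeler-DNA complex at several concentrations. Fit kobs = kon[diphosphate] + koff and calculate Kd = koff/kon. Intercepts are imprecise, so confirm koff with an unlabeled ADP chase. This step deserves the most care.

2. Estimate the fraction retained as [E]/([E] + Kd). At your 9 µM, a Kd of 1 µM would retain 90%, whereas 36 µM would retain 20%. Rapid dissociation is harmless if rebinding keeps occupancy high.

3. Take the analog with the best retention, provided its triphosphate is hydrolyzed and binds several times faster than the following step. Use 9 µM protein, no more than about 2 µM nucleotide, and saturating DNA.

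4. Repeat the mixing with the diphosphate under identical conditions. Reaching the same final fluorescence supports both reactions ending in the same complex.

5. Time cleavage by quench-flow and phosphate release with your biosensor. If both follow the slow optical phase, the limiting step could be either cleavage or something before it.

6. Separate those possibilities with ATPγS bearing the same label, first verifying that hardly any is cleaved during a trace. A surviving slow phase supports a change before cleavage. Check that its rate plateaus as protein increases and that it remains with a single-isomer label.

Report the rates as belonging to that analog, and remember that two dyes may sense different movements. If neither product binds tightly enough, include release explicitly in your model. A flat trace would then leave the question of closure open.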